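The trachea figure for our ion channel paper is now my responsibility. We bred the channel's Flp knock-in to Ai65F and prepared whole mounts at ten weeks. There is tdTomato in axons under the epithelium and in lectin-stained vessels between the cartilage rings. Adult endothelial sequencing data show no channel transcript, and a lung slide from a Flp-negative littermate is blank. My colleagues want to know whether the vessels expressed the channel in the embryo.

A cell turns red whenever the reporter's own promoter drives tdTomato production. Normally Flp must first remove a stop cassette, but Ai65F can be active without it in vessels of the trachea, gut and bladder. Label without adult transcript therefore fits leak as well as it fits embryonic expression. The blank lung settles nothing, since lung can be clean while trachea is labeled.

My first task is to mount tracheas from reporter-only mice, keeping allele dose, antibodies and microscope settings identical. I will score axons and vessels separately, as the axons may need Flp even if their neighbors do not.

Should control vessels be red, the legend will say that they were also labeled without Flp and were not attributed to the channel. Any vascular claim would then need something like in situ hybridization. Should they be clean, the embryonic idea deserves testing. I expect background, although its mechanism is unknown and the evidence is slim.

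I will also avoid calling unlabeled axons channel-negative, because I have not measured how many expressing neurons this cross misses.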